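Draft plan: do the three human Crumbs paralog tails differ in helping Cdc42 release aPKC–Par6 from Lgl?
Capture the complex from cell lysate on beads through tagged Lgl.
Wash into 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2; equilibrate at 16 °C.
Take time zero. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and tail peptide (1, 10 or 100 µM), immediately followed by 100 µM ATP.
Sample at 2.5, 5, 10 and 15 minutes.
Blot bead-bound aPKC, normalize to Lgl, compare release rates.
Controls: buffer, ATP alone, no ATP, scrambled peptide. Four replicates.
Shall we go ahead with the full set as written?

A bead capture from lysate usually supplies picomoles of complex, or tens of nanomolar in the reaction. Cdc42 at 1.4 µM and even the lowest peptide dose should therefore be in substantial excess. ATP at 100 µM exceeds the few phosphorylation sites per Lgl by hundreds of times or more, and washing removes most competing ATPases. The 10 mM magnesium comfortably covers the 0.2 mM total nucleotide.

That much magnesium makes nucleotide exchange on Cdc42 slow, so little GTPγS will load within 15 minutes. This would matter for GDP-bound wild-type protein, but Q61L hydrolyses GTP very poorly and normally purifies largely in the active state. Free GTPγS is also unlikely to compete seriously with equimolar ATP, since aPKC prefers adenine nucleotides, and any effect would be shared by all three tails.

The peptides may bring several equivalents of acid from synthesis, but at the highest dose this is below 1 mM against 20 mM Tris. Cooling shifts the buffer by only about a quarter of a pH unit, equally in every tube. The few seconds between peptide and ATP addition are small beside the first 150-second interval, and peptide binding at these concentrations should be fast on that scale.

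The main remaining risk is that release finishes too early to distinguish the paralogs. Nothing in the plan says whether it will, and the particular way this complex behaves came to light only when it was measured. Once isolated on beads, it can lose most of its aPKC to ATP alone by the first time point, even at 16 °C. Lowering the peptide dose cannot help with release that needs no peptide.

The proposed explanation is that the stalled kinase holds ADP in cells, that Cdc42 and Crumbs speed its departure, and that isolation leaves the pocket empty. This is inferred from limited kinetic evidence. The practical finding is that adding ADP back can suppress release by ATP alone and restore dependence on the regulators.

The full set should wait for an added loading step. Preincubate the washed beads with 10 µM ADP, an empirical dose, in the magnesium buffer at 16 °C, trying 10 to 15 minutes and leaving it in. First compare ATP alone with and without loading, alongside loaded beads given Cdc42, 100 µM tail and ATP. Once loading slows the background and the regulators restore release, run all three paralogs on preloaded beads.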